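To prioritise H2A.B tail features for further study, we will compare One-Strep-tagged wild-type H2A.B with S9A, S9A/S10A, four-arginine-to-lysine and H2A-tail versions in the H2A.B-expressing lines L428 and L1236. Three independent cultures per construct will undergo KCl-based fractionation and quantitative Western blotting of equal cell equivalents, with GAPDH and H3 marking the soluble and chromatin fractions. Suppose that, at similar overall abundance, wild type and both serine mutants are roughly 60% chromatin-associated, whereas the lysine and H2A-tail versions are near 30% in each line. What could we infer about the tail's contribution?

Your shift from 60% to 30% takes the bound-to-soluble ratio from 1.5 to about 0.43, a 3.5-fold change. One possible distortion is that tagged histone saturates chromatin or its deposition machinery. A cell has roughly 60 million or more H2A positions, so even a few million tagged molecules would occupy only a small share. Chaperones or preferred sites could fill sooner, but at similar abundance every construct presents the same load. Saturation could affect the absolute percentages, but would hardly create this difference by itself.

H2A.B also binds nucleosomes less stably than H2A and exchanges on a scale of minutes, comparable to an extraction, so KCl could release some while H3 stays in the pellet. Thus 60% need not be the exact bound fraction in living cells. However, greater release of a mutant in identical buffer is itself evidence of weaker association. Simple carryover is a poor explanation: turning 30% into 60% would require about 40% of the soluble material to remain in the pellet, which GAPDH would readily reveal.

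You could reasonably infer that the H2A.B tail promotes chromatin association under these conditions in both lines, and that the four arginines are important to that contribution. Since lysine preserves positive charge yet lowers association as much as the tail swap, net charge alone is insufficient. S9 and S10 are not required for bulk association, though they could have other roles. I would prioritise the arginines, with follow-up to distinguish direct nucleic acid or protein contacts, arginine modification, and effects on nuclear delivery or deposition.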